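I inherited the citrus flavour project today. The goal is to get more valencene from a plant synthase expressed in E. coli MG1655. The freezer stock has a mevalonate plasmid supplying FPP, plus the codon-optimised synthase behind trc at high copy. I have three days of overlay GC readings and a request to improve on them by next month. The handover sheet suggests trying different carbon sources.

Feeding the cells better will not do much if the last enzyme cannot keep up. I am tempted to assume that an optimised gene at high copy makes plenty of protein, but under trc it may not. Leftover FPP would then hold back mevalonate kinase too. Extra IPTG cannot set the balance when it induces both modules.

So my first job is to put the synthase by itself behind T7 on a ColE1-type backbone. That means obtaining MG1655(DE3), since our stock has no T7 polymerase. I will hold the FPP pathway at a moderate level, using p15A and lacUV5, and move the old trc construct into the identical background. Both get an IPTG series, with readings at 24, 48 and 72 hours.

I should promise little. Bacterial synthases can give around triple the product, but a plant enzyme may add only a fifth, and there are too few examples to predict mine. If titre barely moves, I will measure FPP. A high pool sends me to folding or turnover, and a low one to supply or expression burden. Carbon sources come afterwards.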